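It is easy to mistake the malate that a maize leaf eventually labels with carbon-13 for its photosynthetic pool. That plateau can be much too high, probably because other malate stores slowly take up label too.

Similarly, a sewage sludge test credits microbes with all the dissolved carbon that disappears. With a polymer, much may go uneaten, probably as fragments stuck to sludge or glass. Both totals include contributions their names leave out.

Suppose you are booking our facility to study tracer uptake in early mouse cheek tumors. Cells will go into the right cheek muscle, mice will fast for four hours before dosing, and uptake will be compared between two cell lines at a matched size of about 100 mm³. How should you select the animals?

Selection by calipers would add another mixed total. Normal cheek corresponds to the slow malate or the stuck carbon, and dominates when the tumor is small. A line might appear to take up little tracer simply because little tumor was there.

At this site, a caliper reading near 100 mm³ can correspond to almost no tumor, and a second, blinded reading won't fix that. Please book a CT scan before selection. We use 0.2 mm voxels without contrast and automatically subtract the mirrored healthy side. Inspect the overlays, set eligibility above the imaging floor, and match on imaged volume. Leave room in your booking, since 100 mm³ may arrive considerably later on CT.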